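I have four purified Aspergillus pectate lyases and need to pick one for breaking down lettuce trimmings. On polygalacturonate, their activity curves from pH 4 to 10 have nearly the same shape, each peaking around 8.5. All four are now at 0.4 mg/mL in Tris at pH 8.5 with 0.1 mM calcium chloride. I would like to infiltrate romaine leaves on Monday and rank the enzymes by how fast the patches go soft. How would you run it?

Run it in the Tris you already have. A common buffer distorts a ranking when candidates prefer different pH values, because some are then tested near their best and others far from it. Your curves match and your buffer sits at their shared peak, so separate buffers would gain you nothing.

Place all four enzymes on each of several leaves of similar age, rotating their positions and avoiding the thick midrib. Give every leaf a patch of the final dialysate and a patch of inactivated enzyme. The first shows whether the buffer injures lettuce, and the second shows whether damage depends on catalysis. If the buffer does cause injury, lower its strength for all four alike.

Outline the infiltrated areas, inspect them after about five hours, and continue daily for as long as a week. Count wet softening separately from dry, dead tissue. Should everything collapse by the first reading, repeat with equally diluted samples. Then take the fastest enzyme forward, noting that you ranked them at pH 8.5.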